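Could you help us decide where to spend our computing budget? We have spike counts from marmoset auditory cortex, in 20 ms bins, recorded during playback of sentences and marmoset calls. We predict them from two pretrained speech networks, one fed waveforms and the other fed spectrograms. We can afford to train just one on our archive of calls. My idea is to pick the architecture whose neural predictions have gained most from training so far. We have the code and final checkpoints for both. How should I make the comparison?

Your ranking depends on what stands in for each network before training, so settle that first. With only final checkpoints, it is tempting to shuffle their weights. However, shuffling can discard stimulus information that a newly initialized network retains, and you might end up funding whichever model it harms most.

First, instantiate both architectures from code with their default initialization, using several seeds. Leave fixed preprocessing unchanged, and import no trained weights or normalization statistics.

Second, regress the spike counts on each network's own input, with the lags and fitting procedure you use for its layers.

Third, establish a shared spectrogram baseline. Choose it on validation data, and include log-mel and cochleagram candidates, because uncompressed amplitudes set too low a bar.

Fourth, verify that each new network's early layers roughly equal its input regression. Their small, full-rank weight matrices should usually lose little. If they trail badly, look for saturated or silent units. A sound control can still trail the shared baseline if its input is a waveform or a weaker spectrogram.

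Fifth, calculate gain = trained − newly initialized, separately for sentences and calls, and tabulate it with the baseline.

Sixth, if anyone has shuffled scores, divide trained − shuffled into that gain plus newly initialized − shuffled. Exclude the latter part from your ranking. It varies with the stimuli and may be especially large for calls. Evidence across architectures is thin, and saturation is only the suspected cause, so check each model separately.

Finally, avoid choosing on gain alone. The waveform model will likely gain much more, probably in part because it must learn something like the spectrogram that its rival is given. Consider how far each trained model exceeds the shared baseline on calls too. Neither figure guarantees what further training will achieve.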